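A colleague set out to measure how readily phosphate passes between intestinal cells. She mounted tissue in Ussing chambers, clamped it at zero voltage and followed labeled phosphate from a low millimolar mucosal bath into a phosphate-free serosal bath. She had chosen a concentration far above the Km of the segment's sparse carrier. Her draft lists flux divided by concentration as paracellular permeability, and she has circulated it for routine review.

The label "paracellular" is not yet supported. A few carriers working at full capacity can move more phosphate than diffusion does at this concentration. If they do, her value is more than double the passive permeability.

She should give matched tissue the same labeled phosphate concentration serosally, leave the mucosal bath phosphate-free and keep the clamp. Matching fluxes would support her interpretation. An absorptive excess would estimate active transport, and she should then divide the serosal-to-mucosal flux by concentration instead. Even that value runs high if cells secrete phosphate or edges leak.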